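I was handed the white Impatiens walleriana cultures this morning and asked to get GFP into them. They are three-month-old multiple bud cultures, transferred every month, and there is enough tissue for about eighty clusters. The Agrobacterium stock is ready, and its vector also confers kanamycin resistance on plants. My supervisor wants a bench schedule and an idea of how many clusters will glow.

My habit would be to inoculate on Tuesday and start selection on Friday. With this tissue, that would leave me almost nothing. It needs six or seven days with the bacteria, for reasons that are still unknown, so I will transfer the following Monday. Seven days has no demonstrated edge over six.

How do I stop the bacteria smothering the buds for that long? I keep the dishes nearly dry, which can buy as much as ten days. Each 100 mm dish gets filter paper, about 40 µL of inoculation medium and ten clusters, with no agar.

On Tuesday, then, I will cut 5 mm clusters, immerse them for 30 minutes at OD600 0.5 with 200 µM acetosyringone, and pipette off the liquid. The dishes go into the dark at 24°C, and I will look daily for shrivelling or slime. On Monday the clusters go straight onto multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin.

I can hope for roughly a third to glow, with fewer giving stable plants. That estimate is thinly supported, so I will check it against my own counts.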